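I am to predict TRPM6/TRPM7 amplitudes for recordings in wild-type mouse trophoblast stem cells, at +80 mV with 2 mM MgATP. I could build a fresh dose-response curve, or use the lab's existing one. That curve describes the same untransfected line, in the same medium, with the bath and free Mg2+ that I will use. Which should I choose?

The obvious worry is inhibition by free Mg2+, but its concentration is unchanged.

I am still borrowing a description of regulation, and those can mislead when they come from cells overloaded with the protein. A bacterial sensor's activator, made in excess, switches on its gene without waiting for the inducer. Similarly, overexpressed TRPM6/TRPM7 reportedly disregards MgATP, for unresolved reasons, although native TRPM6 only lifts the IC50 from 1.5 to 3.2 mM, leaving about 30% at 5 mM.

That trap requires an overexpressed source, and nothing was added to the cells behind our curve. It already describes the channels I will record. I'll use it without repeating the titration, multiply the nucleotide-free amplitude by its value at 2 mM, and expect about 70%.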